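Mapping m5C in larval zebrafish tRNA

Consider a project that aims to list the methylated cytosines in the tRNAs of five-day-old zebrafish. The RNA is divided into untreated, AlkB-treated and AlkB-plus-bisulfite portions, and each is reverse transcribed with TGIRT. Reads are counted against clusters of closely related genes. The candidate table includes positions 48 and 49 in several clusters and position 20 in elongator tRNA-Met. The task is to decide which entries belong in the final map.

Check what every expressed cluster member encodes before accepting a site, and withhold any mixed C/T position until its signal is traced to cytosine. Zebrafish elongator tRNA-Met includes both C20 and U20 genes. A modified U20, probably acp3U, survives AlkB and is often read as C after TGIRT, so it can imitate methylation at any sequencing depth.

In the AlkB-only library, assign reads to members using differences outside the queried position. Measure f, the C-encoding share, and e, the rate at which U-encoding members read as C. For inseparable members, consult clusters encoding only U there. Then apply:

Retention ≈ f·m + (1−f)·e

Here m is the conversion-resistant fraction of the cytosines. Simply dividing retention by f enlarges the false contribution.

Call m5C only if independently assigned C-encoding reads retain C, or retention clearly exceeds (1−f)·e. Otherwise, record position 20 as likely misincorporation at a modified uridine, noting that acp3U is inferred and needs independent confirmation. Positions 48 and 49 are established sites and need only the ordinary conversion checks where all members encode C.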